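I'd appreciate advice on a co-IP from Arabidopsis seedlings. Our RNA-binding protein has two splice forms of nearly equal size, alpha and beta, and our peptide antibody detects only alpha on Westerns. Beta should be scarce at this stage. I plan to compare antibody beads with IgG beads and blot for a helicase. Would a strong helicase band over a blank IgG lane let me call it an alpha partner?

You also need the same pulldown from seedlings lacking alpha. An antibody that separates isoforms on a blot can capture the sister and partner proteins without its intended target, while IgG stays blank. That is established for one PKM2 antibody in CHAPS lysates of human HeLa cells. For your plant antibody it is a reason to check, particularly as a pulldown typically samples 50 to 100 times more extract than a blot lane and binds under different conditions.

1. Obtain a line that lacks alpha but still makes beta. A null for the entire gene would remove the very protein whose capture you need to see. Grow it beside wild type.

2. Extract both identically and reserve input samples. The human-cell starting point is 1 mg of protein in 1 mL of CHAPS lysate, rotated overnight at 4 °C with beads carrying 0.6 µg of antibody, with 10 µg input lanes. Seedlings may need adjustments.

3. Run your antibody and an equal amount of IgG against each extract, making four parallel pulldowns.

4. Blot inputs and eluates for alpha, beta and the helicase. Use a beta-selective antibody and duplicate membranes, given the similar sizes. Don't skip beta because it is scarce, as it can be invisible in the input and still show on the beads.

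5. Judge beta capture from the mutant. In wild type, beta could arrive either directly or in a mixed oligomer with alpha.

6. Compare beta in the two inputs. Removing one isoform can raise the other considerably, which may overstate the cross-capture occurring in normal plants.

7. Read the helicase lanes. Signal above IgG in the mutant leaves the isoform undecided, although alpha could still be involved. Your first move then would be to try a different antibody validated by knockout IP.

Call the helicase an alpha partner only when it drops out of the mutant pulldown while remaining in the mutant input.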